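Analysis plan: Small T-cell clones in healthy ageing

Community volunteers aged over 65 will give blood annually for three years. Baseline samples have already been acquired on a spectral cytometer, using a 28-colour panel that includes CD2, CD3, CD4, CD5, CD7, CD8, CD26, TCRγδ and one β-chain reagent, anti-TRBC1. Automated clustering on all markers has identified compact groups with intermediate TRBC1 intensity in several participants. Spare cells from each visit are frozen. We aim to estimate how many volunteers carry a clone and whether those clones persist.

Classification. Intermediate TRBC1 clusters will be coded as indeterminate. Staining for this isoform alone commonly generates dim subsets in people without T-cell malignancy, so counting them as clones would inflate prevalence. Their compactness is no safeguard, because an algorithm given TRBC1 groups cells partly by that signal.

Resolution. We will exclude γδ cells and repeat clustering without any TRBC channel. Frozen aliquots will be stained for TRBC1 and TRBC2 in one tube, as will all later samples. Each population must contain at least 200 events, and background T cells must resolve into two groups. Restriction will mean a TRBC2-positive count divided by the TRBC1-positive count of less than 0.18 or more than 5.7. We will verify these limits on local controls with our instrument. Weak surface CD3 or TRBC will prompt cytoplasmic staining.

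Reporting. Only demonstrated restriction will count towards prevalence or persistence. Unresolved samples will be listed separately, since dim staining does not exclude a clone. We will show how far the estimate would move if all or none of them were clonal.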